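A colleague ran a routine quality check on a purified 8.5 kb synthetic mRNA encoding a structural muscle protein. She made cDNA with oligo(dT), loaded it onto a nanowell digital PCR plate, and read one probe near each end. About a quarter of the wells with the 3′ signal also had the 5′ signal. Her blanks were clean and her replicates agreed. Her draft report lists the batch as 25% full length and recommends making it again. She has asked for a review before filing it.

Keep the batch for now, because this figure describes the cDNA. Whenever the enzyme stopped on its way from the tail, an intact RNA yielded a 3′-only copy. At this length, that can hide half or more of the intact material, and it will do so reproducibly. Fixed wells are as vulnerable as droplets, since the connection was lost before loading. Hexamers would also separate the ends.

I recommend partitioning the RNA itself.

1. Check both assays on full-length DNA, aiming for less than about 6% partial patterns.
2. Obtain a reference RNA of similar length and measure its integrity by electrophoresis.
3. Mix the reference and the batch separately with the plate's one-step reagents and both assays. Include dilutions that leave over 80% of wells empty.
4. Partition first, then reverse transcribe and cycle. Each end now needs only a short local copy.
5. Count all valid wells (N), those lacking the 5′ signal (N5), those lacking the 3′ signal (N3) and those lacking both (N0).
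6. Compute Poisson-corrected linked copies per well as ln[(N0 × N)/(N5 × N3)]. Divide by ln(N/N3) to obtain the share of 3′-bearing molecules that also carry the 5′ region.
7. Accept the result only if dilutions agree and the reference reads close to its known value.

In droplets, this approach can come near electrophoresis at about 9 kb, but she must confirm that on her plate. One-step reactions can miss an end too, and laboratories have unexplained differences in outcome, so neither workflow should go without the reference.

This advice applies to two regions on purified RNA. For overlapping cellular transcripts spanning up to nearly 3 kb, she should instead partition cDNA made with SuperScript IV and one gene-specific 3′ primer.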